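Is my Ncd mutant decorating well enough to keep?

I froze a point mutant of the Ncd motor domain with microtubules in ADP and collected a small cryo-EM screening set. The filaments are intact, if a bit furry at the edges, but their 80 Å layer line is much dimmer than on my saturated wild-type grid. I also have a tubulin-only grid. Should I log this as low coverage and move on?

Those furry edges suggest motors bound in many poses, which would dim the line even on a crowded lattice. Keep the sample for now. Align and add your segments in real space without cherry-picking, match the wall intensities, and integrate everything in a wide strip outside the wall. If the total approaches wild type and clearly exceeds tubulin alone, log it as well covered but disordered, though it may reconstruct poorly. Nobody knows how common this is, so confirm by co-pelleting in your ADP buffer, with and without microtubules.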